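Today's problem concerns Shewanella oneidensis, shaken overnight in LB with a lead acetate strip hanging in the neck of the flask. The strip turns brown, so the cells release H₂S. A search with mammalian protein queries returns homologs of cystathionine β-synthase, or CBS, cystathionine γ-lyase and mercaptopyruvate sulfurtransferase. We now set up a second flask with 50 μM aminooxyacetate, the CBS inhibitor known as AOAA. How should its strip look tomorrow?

A strip records the sulfide that cells make minus the sulfide they use. So ask which side of that subtraction each homolog belongs on. The strong CBS hits here are the cysteine synthases CysK and CysM, which consume sulfide by joining it to O-acetylserine. Like CBS, they need pyridoxal phosphate, and AOAA attacks that cofactor. Meanwhile, the γ-lyase MdeA keeps making sulfide.

You should therefore predict a darker strip. If you said paler, you trusted the name of the search query. If you said unchanged, perhaps you assumed that cells in LB hardly need cysteine synthesis. But in this organism the sink matters even in rich medium, and 50 μM is enough to raise H₂S.

To see it, keep your control strip below saturation, correct for cell density and quantify with methylene blue. Deleting cysK should also raise H₂S, and restoring the gene should reverse that.

The evidence comes from this one species, and CysK inhibition is inferred. You can check it by treating the cysK mutant, where AOAA should add little.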